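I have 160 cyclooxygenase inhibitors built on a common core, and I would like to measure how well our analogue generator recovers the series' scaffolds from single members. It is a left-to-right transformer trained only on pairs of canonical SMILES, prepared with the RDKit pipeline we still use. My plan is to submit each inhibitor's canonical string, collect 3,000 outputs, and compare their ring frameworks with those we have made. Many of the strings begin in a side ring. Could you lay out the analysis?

Your canonical inputs are the right ones. Beginning in a side ring is a concern for models trained on randomised, aligned pairs, which appear to keep whichever fragment is written first and edit what follows. With those models, it pays to move the core to the front. Yours has seen only canonical strings. Reordered inputs would be unfamiliar to it and could reduce recovery, so proceed as planned.

1. Prepare the inhibitors with the training pipeline, including its treatment of salts, charges and stereochemistry. Remove duplicates and check that the model's vocabulary covers every token.

2. Extract each inhibitor's Bemis–Murcko scaffold. The distinct scaffolds form your reference set. Note any series members that occurred in training, since recovering them may reflect memory.

3. Try multinomial sampling and beam search on a small subset, using canonical inputs and your real budget of 3,000 outputs. Choose the decoder that recovers more, and fix its settings.

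4. Run the whole series with one canonical string per inhibitor. Record the fraction of outputs that are valid, standardise those molecules, and remove repeats.

5. Extract the output scaffolds exactly as you did for the reference set. Also use a substructure query to measure how often the common core survives.

6. For each inhibitor, count the distinct reference scaffolds recovered, leaving out its own. Divide by the size of the reference set minus one. This prevents simple copying from earning credit.

7. Report the mean of those fractions and their spread. Give recovery pooled over all inputs as a separate figure, because it describes what the whole collection can reach, whereas your question concerns a single starting compound.

State the decoder and output budget beside the result. You can also plot recall against the number of outputs collected. If the curve is still climbing at 3,000, say that a larger budget would probably recover more.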